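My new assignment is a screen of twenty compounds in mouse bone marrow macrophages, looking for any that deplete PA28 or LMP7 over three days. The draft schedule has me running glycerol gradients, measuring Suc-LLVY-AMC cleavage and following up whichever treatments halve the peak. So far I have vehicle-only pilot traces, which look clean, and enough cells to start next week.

What catches my eye is the requirement to halve the peak, because even complete loss of either target might never meet it. Macrophages without PA28α/β can keep nearly all their gradient activity. Perhaps 19S-capped particles supply most of the signal, though that is untested. With LMP7 absent, standard β5 fills the position, and I can't even predict the direction of change. Reports point down, sideways and up, with no established reason.

The main change I'll make is to blot all twenty treatments for both proteins, regardless of their peaks.

First, though, I'll take replicate wild-type, PA28-knockout and LMP7-knockout cultures through the whole procedure. Experience elsewhere is inconsistent, and the PA28 result has little replication, so I must check it here. Their separation and scatter will decide whether any activity cutoff is usable. Three days of partial depletion may still differ from a knockout.

For each culture, I'll make a freeze-thaw lysate in low-salt buffer containing 10% glycerol, 2 mM ATP and about 1 mM MgCl2. One portion goes straight to PA28β and LMP7 blots. From the rest, equal amounts of protein go onto 20–40% glycerol gradients with ATP and magnesium, for 20 hours at 280,000 g. Fractions then get about 100 μM substrate at 37°C for 30 minutes. I'll locate the vehicle peak, expected near 31–33% glycerol, sum that window in each sample and divide by the vehicle sum.

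Low PA28β with a roughly normal peak is a PA28 hit. Low LMP7 is a hit whatever the fluorescence does. A compound that clearly lowers both PA28β and the peak probably does something else as well.

Since compounds could inhibit proteasomes or reduce their number, my shortlist gets core α-subunit blots. The lysate PA28β band could also hide selective PA28α loss or failed docking, so I'll state that limit and examine assembly on native gels with α4, Rpt6 and PA28β antibodies.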